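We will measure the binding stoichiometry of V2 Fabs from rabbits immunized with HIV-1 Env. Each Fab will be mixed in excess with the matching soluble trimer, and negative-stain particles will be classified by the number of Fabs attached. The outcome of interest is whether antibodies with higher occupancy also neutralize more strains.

Most analysts would use the matching trimer alone and score protomer-only binding as destruction. However, some macaque V2 Fabs that look this way bind another Env intact, so our rabbit Fabs merit checking.

We will prepare stabilized CH505.N156Q SOSIP. Because some N156 mutants bind PGT145 weakly and form more non-native particles, we will verify binding before PGT145 purification and trimer integrity by EM before adding Fab. Every protomer-only Fab will be reimaged on it, starting with those whose neutralization improves without N156, and occupancy will be reported by construct.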